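A colloid chemist would naturally assume that hard-sphere theory tells her how much short polymer will clump her beads, given the dose for long chains. But polymer-coated beads can need far more, possibly because small coils slip into the coating, and her whole trial series stays dispersed.

A modeller makes a similar move when he gives glucose an electrostatic correction tuned on small alcohols. It weakens hydrogen bonding at every hydroxyl, and his sugar is less attracted to water than the usual, admittedly uncertain, reference suggests. Both have treated one class's number as everybody's. Now try some biology.

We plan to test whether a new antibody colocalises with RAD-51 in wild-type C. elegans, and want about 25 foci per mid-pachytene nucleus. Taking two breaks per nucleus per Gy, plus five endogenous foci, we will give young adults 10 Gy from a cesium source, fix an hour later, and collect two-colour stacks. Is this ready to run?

Ask where that "two" came from. A conversion factor carries the properties of the cases that supplied it, and predicts that yours will behave alike. Our hard spheres and small alcohols are mammalian cells and crossover markers, and neither is a count of RAD-51 foci in a worm.

The analogy can't tell you the direction of the error. That takes observation: at one hour, these nuclei can gain only about 0.7 foci per Gy, a third of the prediction, and nobody knows why. You could have half the foci you wanted, and blame your staining.

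So choose the dose from focus counts, starting from about 12 at 10 Gy and 25 at 30 Gy. Results are mixed between laboratories, so check with 0, 10, 20, 30 and 45 Gy, scoring at least six gonads per dose across two replicates. Interpolate, and confirm in a fresh batch. If you want normally placed foci, prefer 30 Gy or less, because 60 Gy or more also changes where they lie along the chromosomes.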